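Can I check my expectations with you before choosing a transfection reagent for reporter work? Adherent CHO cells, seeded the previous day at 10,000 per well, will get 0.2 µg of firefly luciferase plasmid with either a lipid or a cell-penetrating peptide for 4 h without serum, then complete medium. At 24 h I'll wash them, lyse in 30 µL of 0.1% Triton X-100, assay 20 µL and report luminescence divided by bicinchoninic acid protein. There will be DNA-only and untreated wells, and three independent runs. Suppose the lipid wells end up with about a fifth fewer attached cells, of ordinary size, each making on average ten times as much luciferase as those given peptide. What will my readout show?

Let's set the peptide wells to one unit of cells, each making one unit of luciferase. The lipid wells then have 0.8 units of cells making ten units each, so they give eight times the light. Because the cells are of ordinary size, they also contain 0.8 times the protein.

We might worry that losing cells shrinks the denominator and flatters the lipid. However, detached cells are washed away with both their luciferase and their protein, so the ratio correctly describes those remaining. Normalising raises the apparent advantage only from eightfold to tenfold, which cannot change the ranking.

We should also ask whether there is enough protein to measure. A few tens of thousands of cells give roughly 3–6 µg, so the spare 10 µL holds about 1–2 µg. That is measurable, though towards the low end of a standard bicinchoninic acid assay, and 0.1% Triton is compatible. With proper washing and a lysis-buffer blank, background should be modest. Even if residual serum dominated the protein reading equally in both sets of wells, our ratio would only move towards eight.

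We should therefore see about tenfold higher luminescence per unit protein with the lipid, about eightfold higher raw luminescence, and roughly 20% less protein per well. DNA-only and untreated wells should be near background. The lipid is the better choice for reporter output, and reporting protein alongside the ratio will show its modest cost in cells.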